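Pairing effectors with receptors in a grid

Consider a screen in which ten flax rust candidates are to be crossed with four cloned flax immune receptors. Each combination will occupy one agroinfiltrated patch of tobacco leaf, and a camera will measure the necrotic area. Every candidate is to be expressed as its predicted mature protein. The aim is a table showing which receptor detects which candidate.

An empty row in such a table can conceal a genuine effector. In tobacco, a flax rust effector can lose its response when the predicted signal peptide is deleted, despite causing strong necrosis when intact. Intact proteins alone are also insufficient, since in flax an effector can work only after that deletion.

Give each candidate two rows, full length and predicted mature, using one 35S vector. For predictions well above 30 residues, add rows for staggered truncations, including a second predictor's boundary. Image after five days, and enter a match wherever any form produces receptor-dependent necrosis.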